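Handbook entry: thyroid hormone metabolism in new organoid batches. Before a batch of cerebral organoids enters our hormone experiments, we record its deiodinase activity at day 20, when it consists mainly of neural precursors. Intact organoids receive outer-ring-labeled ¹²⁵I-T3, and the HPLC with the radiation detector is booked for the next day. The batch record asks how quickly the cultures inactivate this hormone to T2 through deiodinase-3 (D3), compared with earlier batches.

1. Collect medium from the living cultures at 24 hours, as usual. Sonicates are needed at this age when following T4 conversion by deiodinase-2, because newly made T3 may never appear outside the cells. Here the substrate is T3 and the product is T2, which young organoids do release.
2. Collect medium from tracer wells incubated without tissue. These reveal impurities and spontaneous breakdown.
3. Precipitate proteins with cold methanol, centrifuge, and dilute the supernatant for HPLC. Separation is necessary because total counts cannot distinguish T2 from unused T3.
4. Measure the organoid protein in each well, since more tissue converts more hormone.
5. Multiply the background-corrected share of counts in T2 by the pmol of T3 supplied, and divide by mg protein and hours. No doubling is needed, because D3 leaves the outer-ring label on the product.
6. Compare batches at the same age and T3 concentration, since both can affect the rate. Record the value as inactivation by intact organoids, because it reflects hormone uptake as well as D3.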